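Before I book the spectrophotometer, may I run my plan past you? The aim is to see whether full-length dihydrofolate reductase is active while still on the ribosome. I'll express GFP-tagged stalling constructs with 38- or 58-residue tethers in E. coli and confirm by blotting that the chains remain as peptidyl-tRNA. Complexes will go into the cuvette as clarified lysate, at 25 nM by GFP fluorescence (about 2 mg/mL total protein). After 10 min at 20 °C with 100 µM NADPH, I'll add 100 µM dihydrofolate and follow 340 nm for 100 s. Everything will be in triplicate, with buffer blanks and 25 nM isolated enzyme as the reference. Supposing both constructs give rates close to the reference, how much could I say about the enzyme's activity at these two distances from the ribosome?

Very little as planned, because the lysate alone could give a rate approaching your reference, and a buffer blank won't reveal that.

Let me put rough numbers on it. At 5–10 turnovers per second, 25 nM enzyme consumes about 8–15 µM NADPH per minute. Other enzymes in the lysate will oxidize NADPH too, though you could measure that slope before adding dihydrofolate and subtract it. The harder problem is E. coli's own dihydrofolate reductase, which starts exactly when yours does. If it makes up roughly 0.01% of soluble protein, 2 mg/mL lysate brings in 0.2 µg/mL, or about 10 nM of an 18 kDa enzyme. That estimate could be out severalfold either way, but it's the same order as your 25 nM.

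So a rate near the reference could come from a fully active tethered enzyme, or from a largely inactive one plus host activity. Both constructs carry this background but the isolated reference doesn't, so it won't cancel. It may not even cancel between tethers, since matching by GFP means adding more lysate for whichever expresses less well. The blot tells you that the chains are attached, but not what is doing the catalysis, and trimethoprim would inhibit both enzymes.

I'd purify the complexes through a high-salt sucrose cushion or gradient, which should remove most host enzyme along with any released chains. Take a stalled construct with inactive or absent reductase through the same preparation, and assay it at a matched ribosome concentration to measure whatever copurifies. Record the slope before and after adding dihydrofolate, and blot the material you actually assay.

If the rates above that control still match the reference, with the chains still on tRNA, you can say that the enzyme has roughly native turnover at both tether lengths under saturating substrate.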